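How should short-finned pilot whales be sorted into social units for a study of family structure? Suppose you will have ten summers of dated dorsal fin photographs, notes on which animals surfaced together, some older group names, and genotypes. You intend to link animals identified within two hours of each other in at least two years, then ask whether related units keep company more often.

**Fault to expect:** One unit may contain animals that are often seen apart.

**Why:** The rule never counts time apart, and its links never lapse. In one Eastern Caribbean sperm whale population, it is known to hide gradual merger and subdivision, so check for both in pilot whales. Why subsets are seen apart is unsettled. They may truly separate, or they may be one widely spread, partly photographed unit. You take the same action either way.

**Check:** Keep the older names. Define subsets from those names or from another year's associations. For each year, compare how often pairs are identified on the same day between subsets and within them, omitting mother–calf pairs. A much lower rate between subsets shows a gap without explaining it. If sightings are sparse, report cohesion as unknown.

**Action:** With no gap, keep the unit. If a gap persists or fluctuates, first try one unit with labelled subsets. No cutoff separates this from merger, so test kinship both pooled and split. If formerly distinct units steadily converge, keep both names, date the merger, and repeat between-unit kinship tests without that pair.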